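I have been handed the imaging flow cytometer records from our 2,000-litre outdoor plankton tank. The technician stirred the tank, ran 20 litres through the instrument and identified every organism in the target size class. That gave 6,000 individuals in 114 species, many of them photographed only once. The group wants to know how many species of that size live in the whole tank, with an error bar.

Volume can stand in for area, so I have a = 20, A = 2,000, n = 6,000 and s = 114. If the abundances pass a logseries fit test, solving s = α ln(1 + n/α) gives α ≈ 20. With ω = aα/n, the total is S = α ln(1 + A/ω) ≈ 206.

I am tempted by Fisher's variance, about α ln 2, which gives a standard error of 3.7. But I would get nearly the same figure had we imaged the entire tank. It takes no account of our having seen just 1%.

I need both the chance variation in unseen species and the uncertainty in the fit. Setting U = S − s, x = a/(a + ω) and X = A/(A + ω), I get:

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 182.

My standard error is therefore 13.5, between three and four times larger. I will check it by simulating and refitting samples, then report 206 ± 26 as a 95% interval, conditional on the logseries holding throughout the tank.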